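When does an experiment really begin? For wheat breeders, it may be weeks before sampling. The fluorescence of a frozen and thawed leaf predicts winter survival better if the leaf is picked late in winter than just after cold hardening, possibly because natural frosts must first condition its membranes.

For mouse geneticists, it can begin at the food hopper. Vitamin A in standard feed switches on a protein in brain vessels. Delete the responsible receptor afterwards and plenty remains, perhaps left over from earlier, so the receptor's role is underestimated. Both measurements bear the imprint of life before the test.

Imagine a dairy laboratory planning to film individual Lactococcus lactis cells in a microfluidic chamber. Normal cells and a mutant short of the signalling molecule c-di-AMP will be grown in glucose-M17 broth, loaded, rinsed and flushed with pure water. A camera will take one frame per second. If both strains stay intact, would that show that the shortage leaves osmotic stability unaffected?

The chamber controls the moment of challenge precisely, but cannot erase the preceding hours. Broth is to these bacteria what weather is to the leaf and feed to the mouse. As with the receptor, a real dependence could be missed, though here the probable intermediary is pressure inside the cell.

In tube assays, the final growth medium determines whether such mutants burst. Glucose-M17, heart infusion or added salt can hide a weakness that unsalted glucose-yeast extract broth makes plain. That evidence is qualitative, and whether it holds in a chamber needs checking.

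The laboratory should keep glucose-M17 for maintenance, dilute both strains 1:100 into the unsalted broth, and film them at an optical density of about 0.5 alongside cells prepared the original way. If the medium was concealing fragility, the mutant should now burst more often than normal cells. Salt belongs only in separate rescue cultures, where growth with 0.05–0.2 M NaCl should reduce the bursting again.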